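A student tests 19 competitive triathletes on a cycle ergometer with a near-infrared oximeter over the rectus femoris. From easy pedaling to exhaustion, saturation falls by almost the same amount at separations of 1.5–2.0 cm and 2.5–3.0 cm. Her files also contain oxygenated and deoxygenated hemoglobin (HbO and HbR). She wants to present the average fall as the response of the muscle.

**Question 1. Does the agreement show that she measured muscle alone?**

No. Using the slope of log amplitude over distance removes most of the effect of thin, skin-like absorbers. However, even a triathlete has millimetres of fat within both sampling volumes. Fat resembles muscle in saturation at rest but changes less with work, so both falls can be similarly understated.

**Question 2. What should she test instead?**

Above all, she should measure each athlete's adipose thickness beneath the probe and fit fall = a + b × thickness for each pair. A negative b supports dilution, once she has considered its confidence interval and the influence of sex and fitness. She should also find HbT = HbO + HbR and compute 100 × (HbT_long − HbT_short)/HbT_short. A positive percentage suggests that the deeper measurement reaches more hemoglobin-rich muscle beneath fat.

**Question 3. What may she then conclude?**

If thicker fat predicts smaller falls, they are probably attenuated, and comparisons between athletes must allow for thickness. A correlation cannot establish the absolute underestimate, and finding no trend among 19 people is inconclusive.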